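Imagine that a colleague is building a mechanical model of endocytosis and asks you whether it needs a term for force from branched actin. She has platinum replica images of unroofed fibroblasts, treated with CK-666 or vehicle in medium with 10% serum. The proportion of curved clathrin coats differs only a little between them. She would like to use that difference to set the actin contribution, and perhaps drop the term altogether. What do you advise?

Have her repeat the treatment in low serum before fitting anything. In 2–10% serum, CK-666 spares a great deal of branched actin, so her model would credit other forces with work that actin may still be doing. She needs about 18 hours in 0.1% serum, followed by 4 hours with 200 µM drug at that same serum level. Vehicle cells must be starved alongside, because starvation also increases flat coats. Then she should count lattices touching branched networks in the new replicas. The difference belongs in her model only if controls keep those networks and most treated lattices lack them.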